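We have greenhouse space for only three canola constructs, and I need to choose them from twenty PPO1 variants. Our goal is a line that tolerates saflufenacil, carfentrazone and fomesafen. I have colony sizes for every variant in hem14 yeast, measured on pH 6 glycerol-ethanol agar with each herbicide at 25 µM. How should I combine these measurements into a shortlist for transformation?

Averaging colony sizes is the natural first move, but growth indicates tolerance only where wild type is suppressed. That can require hundreds of times the enzyme IC50, at a pH chosen for each compound. Replate wild type first, trying saflufenacil around 500 µM at pH 3 and carfentrazone, which is weaker in acid, around 100 µM at pH 6. These are provisional, so check twofold steps at both pH values. Shortlist variants under conditions that nearly stop wild type. Fomesafen may never stop it, leaving enzyme or plant assays to decide that trait.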